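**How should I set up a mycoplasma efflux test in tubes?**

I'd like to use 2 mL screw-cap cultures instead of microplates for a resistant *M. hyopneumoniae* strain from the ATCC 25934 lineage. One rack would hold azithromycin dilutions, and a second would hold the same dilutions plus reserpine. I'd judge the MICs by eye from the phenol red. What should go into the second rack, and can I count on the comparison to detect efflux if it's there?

**Best answer:** Most people would start with the standard 20 µg/mL of reserpine. With your lineage, that addition holds back growth even when there's no antibiotic. Tubes rely on growth to change color just as plates do, so you could get a lower MIC with no efflux involved. The compound is the main suspect, but a solvent effect is still possible.

Use 5 µg/mL, and put equal solvent in both racks. Add three antibiotic-free cultures: reserpine, solvent and untreated. Provided they turn together, divide the first rack's MIC by the second's. A repeatable value of four or more points toward efflux without proving transport.

Is it sure to work? No. Growth is normal at 5 µg/mL and drops of a hundredfold can still appear, but whether that dose gives the entire shift is unsettled, so a flat result can't rule efflux out. The evidence also comes from just one medium. Check yours beforehand with antibiotic-free tubes at 5, 10 and 20 µg/mL, matching solvent tubes and an untreated culture. Unless that supports another dose, go with 5 µg/mL.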